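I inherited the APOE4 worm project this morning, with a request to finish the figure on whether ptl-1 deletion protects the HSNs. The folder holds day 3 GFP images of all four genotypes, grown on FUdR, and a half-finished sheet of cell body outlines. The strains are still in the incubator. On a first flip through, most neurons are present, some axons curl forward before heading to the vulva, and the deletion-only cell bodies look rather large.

Those forward curls matter most. They could pass for guidance mistakes, but with APOE4 such shapes build up after L4. I'll score hooks, extra right angles and odd diagonals as a fraction of proximal axons in these sterilized animals. I'll drop the outlines, since the deletion alone changes them. Beading, blebbing and disappearance are less consistent, so they get a separate blinded count, with losses checked under Nomarski optics. Only one laboratory's work supports path scoring, so I need fertile siblings to show whether bagging follows the same genotype order.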